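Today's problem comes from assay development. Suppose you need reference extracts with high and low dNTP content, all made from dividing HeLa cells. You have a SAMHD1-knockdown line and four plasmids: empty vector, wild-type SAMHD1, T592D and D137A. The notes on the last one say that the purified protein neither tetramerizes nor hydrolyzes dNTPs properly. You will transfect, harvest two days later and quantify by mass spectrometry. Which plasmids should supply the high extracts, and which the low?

The dNTP content of an extract arises from a balance of synthesis, consumption and hydrolysis, played out over two days in a cell loaded with your protein. A test tube offers quite different conditions. So although you may want to put D137A in the high group, expect it to land between empty vector and wild type.

Why? Its damage is in an allosteric site, and its catalytic site is still there. Plentiful protein, cellular GTP or leftover native subunits might make up for poor activation. Those explanations are untested, but none would mend a broken active site.

Begin, then, by sorting your mutations into catalytic and regulatory. Catalytic mutants should leave pools high, D137A should lower them partway, and T592D should lower them about as far as wild type does.

Next comes the step that matters most. Add a fifth plasmid, the catalytic mutant D207N, and match its expression to the others. That is your inactive reference.

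Now, for every nucleotide, calculate the retained depletion, R = (empty vector − mutant) / (empty vector − wild type). Zero means no depletion, and one means as much as wild type. Get your error bars from independent transfections, and compare each mutant with both ends of the scale. Please don't read R as a fraction of enzyme speed, because synthesis and consumption shape it too.

If R is above zero, turn expression down toward native levels to test the role of abundance, and repeat in a knockout to test for help from native subunits. Then make sure that D207N sits near zero, and confirm the order by single-nucleotide incorporation. Should you later care about a phenotype, assay it separately, since similar pools can accompany different phenotypes.

The evidence here is narrow, and laboratories disagree. Run a pilot in your HeLa cells before you label any tubes.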